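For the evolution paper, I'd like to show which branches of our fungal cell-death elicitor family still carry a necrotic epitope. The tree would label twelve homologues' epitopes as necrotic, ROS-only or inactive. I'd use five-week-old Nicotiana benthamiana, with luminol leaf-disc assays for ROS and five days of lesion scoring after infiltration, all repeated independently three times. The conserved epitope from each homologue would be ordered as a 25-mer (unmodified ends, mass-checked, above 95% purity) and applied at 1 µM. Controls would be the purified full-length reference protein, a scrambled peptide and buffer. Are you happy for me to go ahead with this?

Mass checks and 95% purity make it unlikely that the wrong material goes into the assays, and the scrambled peptide and buffer cover nonspecific injury. On a leaf disc, a peptide needs to reach its receptor and survive only minutes to trigger ROS, so that readout suits a free 25-mer.

What happens to the same peptide after infiltration? It enters an apoplast rich in proteases, with both ends unprotected and no surrounding fold. It may be trimmed, cleaved or dispersed long before a lesion develops, and cell death can require stronger or more sustained signalling than an oxidative burst. Even an intact peptide may lack a conformation or second contact that the parent protein needs to kill. An epitope that supports necrosis in its protein could therefore score as ROS-only.

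Would the controls reveal that? The full-length reference shows that the leaves can respond to the protein, but says nothing about whether a 25-mer at 1 µM can cause lesions. Three repeats would reproduce the same limitation. If the reference epitope is among your twelve, its failure would warn you, but only after you had bought and tested the whole panel. You could be left with a tree on which the necrotic label was never attainable.

Some short peptides do cause cell death, so this is a risk rather than a certain failure. However, nothing you describe establishes that yours does, and the evolutionary argument depends on telling necrotic from ROS-only.

Before ordering the panel, buy just the reference 25-mer and its scramble, and run both assays at 1 µM beside the full-length protein and buffer. If the reference peptide gives clear lesions and the negatives stay clean, go ahead as designed, with the labels describing peptide activity at that dose. If only the protein kills, score necrosis by swapping each homologue's epitope into the reference protein instead, and keep the peptides for ROS.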